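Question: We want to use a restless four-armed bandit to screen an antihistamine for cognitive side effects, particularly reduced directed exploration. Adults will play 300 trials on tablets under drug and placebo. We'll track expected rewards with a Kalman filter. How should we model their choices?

Best answer: Watch for anything your model hard-codes, such as the customary one-trial span of repetition. If it's wrong, the fitted terms soak up the difference. Spectroscopists who lock a line width at another molecule's value may inflate their electron hopping rates that way.

People repeat choices from several trials ago, which looks like shunning uncertain arms. If your drug weakens that tendency, it could offset lost exploration and pass the screen undeservedly.

So go beyond a previous-choice bonus. Keep a trace for every arm, starting each session at zero: H ← H + α(chosen − H), with chosen either 1 or 0. Fit drug shifts on its weight and α as well as exploration and inverse temperature. For the exploration bonus, provisionally count distinct other arms sampled since the last visit (0–3). It can fit at least as well as Kalman uncertainty, but cross-validate both.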